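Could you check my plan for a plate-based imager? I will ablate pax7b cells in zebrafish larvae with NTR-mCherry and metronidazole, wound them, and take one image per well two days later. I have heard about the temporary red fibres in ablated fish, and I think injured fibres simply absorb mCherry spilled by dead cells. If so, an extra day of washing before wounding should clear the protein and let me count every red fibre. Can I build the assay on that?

I would not rest the assay on it. Uptake of released protein is one possible cause, but damaged precursors or their fragments might instead merge with fibres, and washing need not prevent that. The effect is known with wounding a day after the start of overnight treatment, so a longer interval is a reason to look for it again. Its duration is also unknown, which means a lone two-day image cannot be assumed clean.

Keep one larva per well so that you can return to the same somites. Collect z-stacks at constant settings before wounding, at about two hours, and on each of the next two days, including vehicle larvae to establish normal timing. The first stack identifies fibres that were red already. Score only those that acquire lasting label after the first few hours, and record early, fading ones in their own column. Give totals with and without that exclusion, since its effect on accuracy is unknown.

Add the washing day if you wish, but book all four imaging sessions.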